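Dear student,

Six hours in the dark is a sensible allowance for a TANGO2 protein to show that it binds heme. The signal can develop slowly, possibly because the protein prefers heme in another state, and an early scan misses it.

Horse white blood cells are also easily underrated. Their burst of activity after chemical stimulation peaks near 55 minutes, for unknown reasons, well beyond a recording window that suits deer. Both get poor marks from an impatient assay.

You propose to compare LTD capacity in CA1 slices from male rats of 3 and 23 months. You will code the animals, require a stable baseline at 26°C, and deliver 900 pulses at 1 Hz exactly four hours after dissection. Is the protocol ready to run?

It applies one clock to groups that may move at different speeds, and that makes the slower look less able. Your aged slices are the horse cells, caught on the rise. Expect half the adult LTD or less, which you would mistake for their limit. Your extra time, however, must come before stimulation.

LTD keeps emerging for hours after slicing, longer in aged tissue, and neither steady baselines nor equal rests protect you. Please hold slices at 28–30°C and move the trains to 5–7 hours after dissection, when the age gap becomes small. Run a pilot across several intervals first, and proceed once you have a window where neither group's LTD is still growing.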